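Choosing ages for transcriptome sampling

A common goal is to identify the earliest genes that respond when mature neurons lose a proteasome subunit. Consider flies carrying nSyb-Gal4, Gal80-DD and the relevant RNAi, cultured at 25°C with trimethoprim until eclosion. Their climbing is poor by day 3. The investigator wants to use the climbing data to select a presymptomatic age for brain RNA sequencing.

These flies may have no presymptomatic age. Repression by Gal80-DD is partial at 25°C, so apparently early transcripts could record abnormal development. Raise fresh cohorts at 18°C on 1 mM trimethoprim, transferring them at eclosion to unsupplemented food at 25°C. Because lines differ and some leak can persist, compare day-1 climbing with RNAi controls, and stain larval and day-1 brains for ubiquitinated protein. Neither reporter silence nor normal eclosion excludes early damage. Once the flies demonstrably start out healthy, repeat the climbing series and sample before the genotypes diverge.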